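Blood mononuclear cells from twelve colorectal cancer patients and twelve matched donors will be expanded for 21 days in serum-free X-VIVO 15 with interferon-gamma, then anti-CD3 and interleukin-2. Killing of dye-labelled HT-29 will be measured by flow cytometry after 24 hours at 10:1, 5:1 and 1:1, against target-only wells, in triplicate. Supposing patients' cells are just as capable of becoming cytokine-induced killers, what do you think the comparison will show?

The readout counts dye-labelled targets that have become permeable or disappeared. Target-only wells account for spontaneous death, so without killing, co-cultures should resemble them. Crowding over 24 hours could add some death at 10:1, but equal effector numbers should impose a similar burden in both groups. HT-29 cells adhere, so collecting only floating cells would exaggerate death, while disintegrated targets would escape counting. Pooling floating and detached cells and counting survivors with beads covers both.

Serum-free expansion might alter cytotoxicity. To distort this comparison, however, it would have to affect patients' cells differently or nearly abolish killing in both groups. Neither is likely, since X-VIVO 15 routinely supports cytokine-induced killer expansion and both groups receive it. Three weeks away from patient plasma should also weaken any suppression carried over from the blood.

Patients and donors should therefore show similar killing, highest at 10:1 and lowest at 1:1, with overlapping curves and appreciable variation between individuals. Clear dose-dependent killing above the target-only background would show that this similarity reflects working effectors. It would support comparable capacity after expansion, though twelve per group could miss a modest deficit.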